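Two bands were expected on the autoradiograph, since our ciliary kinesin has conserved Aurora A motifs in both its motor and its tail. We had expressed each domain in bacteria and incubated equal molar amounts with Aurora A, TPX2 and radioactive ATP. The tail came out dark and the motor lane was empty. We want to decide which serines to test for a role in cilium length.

Signal per mole is roughly A × P, where A is the fraction of molecules presenting a site and P is the labeling of a presented site. An empty lane means either factor could be near zero. Bacterial misfolding can lower A, and new boundaries can restore it. Therefore, assay nested pieces of about 120 residues around the motor motifs, cutting inside the domain, before dropping it.

Neither factor measures function, so the dark tail cannot demote conserved motor serines. Mutate them if any piece labels reproducibly and kinase-dependently, and check native protein, since truncation can raise A artificially.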